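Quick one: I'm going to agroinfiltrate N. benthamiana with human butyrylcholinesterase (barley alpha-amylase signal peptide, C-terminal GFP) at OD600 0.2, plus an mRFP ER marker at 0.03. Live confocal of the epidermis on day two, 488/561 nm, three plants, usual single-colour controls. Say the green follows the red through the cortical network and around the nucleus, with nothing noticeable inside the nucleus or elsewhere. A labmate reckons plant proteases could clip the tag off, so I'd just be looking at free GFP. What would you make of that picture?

Let's sketch where clipped GFP would go. In the cytosol, it is small enough to enter the nucleus, so our dark nuclear interior argues against that. GFP released inside the ER could still outline the network on its way out, but it has no retention signal, and the proteases most likely to clip it sit downstream, in the apoplast and vacuole. To explain our picture, cleavage would have to be extensive before ER exit, which is possible but unlikely.

Could our handling create the pattern? The marker and Agrobacterium add some secretory load and stress, but these are modest inocula imaged early, so a general export block is improbable. The single-colour controls cover bleed-through.

We should also ask what the label hides. GFP fluoresces poorly in the acidic apoplast and vacuole, so even a sizeable pool there could go unseen.

We would therefore read this as butyrylcholinesterase–GFP in the ER and the continuous nuclear envelope on day two, with free GFP an unlikely explanation. It doesn't establish permanent retention or exclude some secretion. An anti-GFP blot would answer your labmate directly, with the fusion at roughly 110 kDa and free GFP near 27 kDa.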